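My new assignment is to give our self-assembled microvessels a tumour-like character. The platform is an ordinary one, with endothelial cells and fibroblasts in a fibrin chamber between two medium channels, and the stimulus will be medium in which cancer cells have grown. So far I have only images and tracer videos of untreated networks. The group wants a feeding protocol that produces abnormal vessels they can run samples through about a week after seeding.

Above all, I must hold the conditioned medium to about a third of the feed and judge that dose by flow through the chip. Going to half or beyond would give me more marker expression, but the vessels would go on expanding into shapes that often fail to perfuse.

I will give complete medium for one day, then leave out VEGF and FGF, and introduce conditioned medium at 48 hours with the other supplements at their usual final levels. Withdrawal is my default because the dose was established with it. Some labs get open, unconditioned networks without withdrawing, so I will try both schedules on treated and control chips. Each day I will reset a 10 mm reservoir difference and reverse the flow.

On day seven, I want 70 kDa dextran to cross bulbous, winding vessels roughly half again as wide as controls. A little fragmentation near day five will not worry me, whereas detached gel or blocked tracer means diluting further. The ceiling has only qualitative support from a single cancer line, so I will include a lower fraction and matched cell-free medium.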